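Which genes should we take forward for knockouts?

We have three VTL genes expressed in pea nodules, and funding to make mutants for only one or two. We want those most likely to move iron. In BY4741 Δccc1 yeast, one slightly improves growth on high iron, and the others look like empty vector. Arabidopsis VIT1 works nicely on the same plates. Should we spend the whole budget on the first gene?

Your shortlist rests on two negatives that you cannot yet interpret. Plant VTLs can fail in BY4741 even though they rescue Δccc1 in the W303-derived strain DY150, so you could be discarding the gene that matters most. VIT1 does not settle this, because its rescue does not guarantee that weaker activity would show.

Before committing the money, put all three constructs into DY150 Δccc1. Include empty vector and VIT1 in that mutant, plus wild-type DY150 with empty vector. Assuming you use pYES2, spot fivefold dilutions on galactose medium without uracil, with and without 5 mM FeSO4. Check that everything grows without added iron and that the controls separate on high iron. Keep any gene that outgrows the empty-vector mutant on your list.

The background effect is only thinly documented, and your two genes may stay negative. If so, try less iron and check protein accumulation and localisation. You can then choose using both the yeast and nodule expression data, remembering that failure in yeast cannot exclude transport in pea.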